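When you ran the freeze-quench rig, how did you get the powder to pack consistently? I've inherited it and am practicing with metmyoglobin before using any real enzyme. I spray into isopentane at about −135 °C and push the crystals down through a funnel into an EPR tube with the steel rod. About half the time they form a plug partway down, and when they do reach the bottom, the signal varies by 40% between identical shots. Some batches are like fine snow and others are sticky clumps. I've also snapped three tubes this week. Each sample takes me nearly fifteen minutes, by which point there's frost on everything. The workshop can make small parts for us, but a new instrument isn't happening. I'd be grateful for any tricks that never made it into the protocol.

I haven't run your rig, but sticky clumps and plugs most likely mean the powder is warming during packing. Frost and oversized portions make it worse.

- Keep everything cold. Immerse the tube and funnel stem, precool the rod, and hold the stirred bath near −140 °C. Measure inside the funnel, which can be much warmer.
- Pack small portions. Let the powder settle, then push down a few millimeters at a time. Never force a plug.
- Standardize the spray. Keep ram speed and nozzle height fixed, starting around 2 cm, and dry the nozzle between shots.
- Ask the workshop for a perforated PTFE rod tip so isopentane can escape, a smoothly tapered funnel matching the tube bore, and a supporting sleeve with a rod guide to prevent breakage. Use thick-walled tubes.
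- Cover the bath and flow dry nitrogen over it, with good ventilation and no ignition sources.

Watch when the clumps appear. If they form immediately, check the nozzle and quench temperature. If they develop later, it's handling.

Your 40% scatter is probably packing density. Fill beyond the cavity's active length and add a nonreacting spin standard to one syringe. A steady myoglobin-to-standard ratio confirms this and corrects for it. If plugs persist, try spraying into liquid nitrogen and packing dry, accepting slower freezing.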